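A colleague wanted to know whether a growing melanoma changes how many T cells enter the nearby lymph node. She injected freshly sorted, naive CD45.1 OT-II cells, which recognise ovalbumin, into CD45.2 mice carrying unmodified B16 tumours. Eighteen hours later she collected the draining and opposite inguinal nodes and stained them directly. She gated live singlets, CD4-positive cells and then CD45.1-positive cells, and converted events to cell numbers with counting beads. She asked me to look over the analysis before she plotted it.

A hasty review would wrongly reject these counts as too low. That objection belongs to experiments in which activated CD4 T cells spend days in tissue containing their antigen. There, a large share of donors can be CD4-negative within a week. Because that subset carries more granzyme and co-produces cytokines less often, a CD4 gate distorts function as well as number, and donors must be defined by their congenic marker before being split by CD4.

Her tumours, however, are unmodified B16, which makes no ovalbumin. The OT-II cells went in naive and spent less than a day in mice with no cognate antigen. They were also stained without restimulation, so the assay gave them no reason to lower CD4. Taking CD4 first or CD45.1 first will select essentially the same cells.

I told her to keep her gates. Donors per tube equal donor events multiplied by beads added and divided by beads acquired. She should scale that to the whole node and plot the draining and opposite nodes as a pair for each mouse.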